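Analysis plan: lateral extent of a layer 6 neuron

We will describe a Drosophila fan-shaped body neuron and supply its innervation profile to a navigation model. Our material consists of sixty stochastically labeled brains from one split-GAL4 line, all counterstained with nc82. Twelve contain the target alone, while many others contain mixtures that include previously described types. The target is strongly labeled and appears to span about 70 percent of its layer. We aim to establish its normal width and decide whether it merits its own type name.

Recurring partial arbors arise either because a neuron normally has that shape or because the line labeling it has altered its growth. Brightness and additional brains from the same line cannot separate these explanations. Truncation has been noted only qualitatively in one line, and its cause and frequency are unknown, so we will check directly.

We will first divide arbor width by layer width and locate the edges against nc82. Variable edges that ignore anatomical boundaries will raise suspicion, although consistent ones will not prove normality. We will also measure known types, including those in mixed brains, against their counterparts in other lines. Shortening of several types only in ours will implicate the driver.

The deciding test will use a line sharing neither hemidriver, with identical reporter and protocol. We will recognize the target by soma, tract and other arbors. If partial coverage recurs, we will accept it. If the cell spans the layer, we will use full width. Without confirmation, we will call the form putative and line-specific, and model both 70 and 100 percent coverage. We will report line counts beside cell counts and will not name a type on width alone.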